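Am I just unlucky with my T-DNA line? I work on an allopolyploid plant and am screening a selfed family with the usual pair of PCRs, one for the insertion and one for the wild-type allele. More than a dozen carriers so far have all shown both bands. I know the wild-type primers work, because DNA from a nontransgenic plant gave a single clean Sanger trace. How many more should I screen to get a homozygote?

Your clean trace came from a nontransgenic plant, where the perfect template can crowd out its homeologs. Homozygotes have no short version of that template, so the same primers may pick up another subgenome and produce a convincing "wild-type" band.

Pause the screening and send that band from your carriers for sequencing. Look at positions where the subgenomes differ. Any carrier yielding only homeolog sequence is probably homozygous, which you can confirm with redesigned primers. If they all yield the intended locus, something may be wrong with the insertion, and I would switch lines.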